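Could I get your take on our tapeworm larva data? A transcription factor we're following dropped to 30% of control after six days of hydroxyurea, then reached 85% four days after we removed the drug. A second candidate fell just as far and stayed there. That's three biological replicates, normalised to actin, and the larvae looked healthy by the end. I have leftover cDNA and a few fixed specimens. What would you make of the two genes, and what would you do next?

Either gene could be expressed in proliferating germinative cells, depending on whether those recovered, which healthy appearance doesn't establish. If survivors replenished them, the first fits best. The second could mark a stem cell subset that recovers poorly, or progeny that take longer to replace. However, juvenile liver fluke can resume growing after prolonged, high-dose hydroxyurea while proliferation stays low. Tapeworms may differ, so check. Drug effects on transcription also remain possible.

1. Run your cDNA for PCNA or MCM2, a differentiated tissue marker and a second reference gene. If proliferation markers rebound, the second gene's failure is more likely selective. If they stay low, favour the second gene, as the first probably reflects growth or relief from drug stress.
2. Use the fixed specimens for in situ hybridisation of both candidates, ideally with PCNA, to distinguish fewer positive cells from weaker expression.
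3. Repeat with recovery extended to two or three weeks, matched controls and EdU pulses. Once labelling recovers, late return favours progeny or slow replenishment, while continued absence suggests a lost population.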